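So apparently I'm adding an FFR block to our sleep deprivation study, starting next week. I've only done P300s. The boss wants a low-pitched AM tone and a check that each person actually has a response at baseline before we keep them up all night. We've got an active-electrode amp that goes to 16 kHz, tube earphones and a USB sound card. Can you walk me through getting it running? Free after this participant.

Your kit should do it. The big change from P300s is timing: a millisecond of jitter degrades an FFR, so don't trust software triggers with USB audio. Put the tone on one sound card channel and a sync pulse on the other, feeding the amp's auxiliary input or a trigger box. Get that working first, then use these settings.

- Make a 500 Hz tone (520 Hz if your mains is 50 Hz), fully modulated at 110 Hz to avoid mains harmonics, lasting 250 ms with 5 ms ramps. Play it to one ear at 75 to 80 dB SPL, calibrated in a coupler, with system sound effects off.
- Present 3,000 sweeps in alternating polarity at three per second, which takes about 17 minutes.
- Sample at 16 kHz and record Cz against the mastoids or earlobes. Make sure your P300 low-pass filter is off.
- Recline the participant with their neck supported, since muscle is the main noise source. Keep the earphone transducer away from the leads.
- Filter at 70 to 1,500 Hz, epoch from -40 to 270 ms, reject beyond ±35 µV, and average both polarities together.

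For the baseline check, take each sweep's Fourier coefficient at 110 Hz over 30 to 230 ms, and run Hotelling's T-squared on the real and imaginary parts against zero. Count p < 0.01 as present, and expect a visible 110 Hz peak in the average's spectrum. If someone fails, reseat the ear tip, check the electrodes, get their jaw relaxed and repeat once before excluding them.

Subtracting polarities gives the carrier response, but don't screen on it, because some healthy people show very little. They may still respond at a sideband, 110 Hz either side of the carrier, so if you score the subtracted response, accept any of the three frequencies at p < 0.01/3.

When you're free today, record the audio through the auxiliary input to confirm it lines up across sweeps. Then pilot on a colleague, including a run with the tube clamped, when the peak should vanish. In the study, keep people awake with a silent subtitled film in both sessions, so dozing doesn't confound your comparison.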